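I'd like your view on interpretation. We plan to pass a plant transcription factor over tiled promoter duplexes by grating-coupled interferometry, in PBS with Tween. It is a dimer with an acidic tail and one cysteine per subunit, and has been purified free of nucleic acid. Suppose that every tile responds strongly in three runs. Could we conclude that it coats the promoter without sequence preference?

Contaminating nucleic acid would be most people's concern, but your purification deals with that. Mine is that you'd be inferring where a molecule binds from accumulated mass, while its own size is free to change. If molecules become tied together, even casual contacts can deposit enough material to obscure a preference, and do so in every run.

Your cysteine could supply the tie, as PBS contains no reductant. In SPR, one per monomer can make an oxidized MarR repressor respond strongly to all tiles, probably via disulfide-linked multimers. That's only grounds for suspicion with your factor, but you might report coating by a protein that has a distinct site.

So that result alone wouldn't justify the conclusion. Use fresh 1 mM DTT in running and sample buffers from the first experiment. Before answering uniform binding with dilution, salt or competitor, compare pre-reduced protein in DTT against untreated protein without it. If only a few tiles survive reduction, oxidation was probably masking specificity. If nothing changes, examine charge effects, aggregation and surface binding before claiming coating.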